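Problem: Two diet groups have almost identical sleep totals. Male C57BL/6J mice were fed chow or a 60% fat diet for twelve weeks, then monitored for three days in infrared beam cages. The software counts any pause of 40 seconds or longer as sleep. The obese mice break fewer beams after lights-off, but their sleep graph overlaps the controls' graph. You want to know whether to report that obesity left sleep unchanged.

Likely cause: Inactivity scoring works reasonably in lean mice, but can erase the extra hour or two of daily sleep that EEG shows in obese mice. Switching to 20, 30 or 50 seconds does not repair it, so a null at every setting is no reassurance.

Remedy: Return to the raw counts. Compare them per mouse, by light phase and in two-hour bins, under the label "locomotor activity". State that they cannot establish whether sleep differs. Lower counts are no substitute for sleep data, because diet can alter sleep without a matching change in movement.

To answer the sleep question, record EEG/EMG in both groups. Provide bedding and nesting material, and confirm that high-fat weight gain continues during recording.

Prevention: Before trusting a proxy, run it alongside EEG in each group and phase. Calculate each mouse's bias as proxy sleep minus EEG sleep. Mean obese bias minus mean lean bias must be small relative to the expected effect. The evidence is limited to males of this strain and supplies no correction factor for existing files.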